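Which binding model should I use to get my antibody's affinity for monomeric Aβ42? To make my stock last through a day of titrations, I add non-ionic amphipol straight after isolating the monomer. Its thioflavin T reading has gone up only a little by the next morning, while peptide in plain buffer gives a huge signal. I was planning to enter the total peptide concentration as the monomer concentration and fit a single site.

Check the stock before fitting, because your monomer concentration could be far too high. Monomer incubated with this polymer can form masses of fibrils that barely light up, possibly because bound amphipol obstructs the dye. Fibril-free trapping works for oligomers first made in detergent, but those read almost the same and aren't monomer either. Take equally aged stocks with and without polymer for negative-stain electron microscopy, and inspect several fields. If you find fibrils, switch to freshly isolated monomer. If you don't, confirm the species by size exclusion chromatography and NMR.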